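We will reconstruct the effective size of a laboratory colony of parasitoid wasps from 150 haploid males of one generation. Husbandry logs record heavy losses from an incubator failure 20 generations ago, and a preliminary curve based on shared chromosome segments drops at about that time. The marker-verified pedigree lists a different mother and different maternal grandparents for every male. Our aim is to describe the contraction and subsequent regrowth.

Rationale: An IBDNe drop at this position can be partly artificial when sampled genomes have common ancestors within 1.5 generations, even if segment detection is accurate. Filtering out those segments removes much of the drop in simulations, although it is hard to do with real samples. A stricter length limit keeps them and sacrifices accuracy further back. Our pedigree excludes such recent ancestors for every pair, so we will use the standard analysis and retain all 150 males.

Procedure: We will call segments with hmmIBD, using the wasp genetic map and a 2 cM minimum. We will run IBDNe on the full set and plot its estimates with bootstrap confidence intervals beside the colony counts.

Validation: Performance has varied between laboratories and may differ in wasps. The analyst will therefore check that the pipeline recovers a known simulated history at our sample size, recombination rate and marker density.

Interpretation: The logs independently establish the losses and their timing. If the final curve agrees, we will report a real bottleneck followed by recovery.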